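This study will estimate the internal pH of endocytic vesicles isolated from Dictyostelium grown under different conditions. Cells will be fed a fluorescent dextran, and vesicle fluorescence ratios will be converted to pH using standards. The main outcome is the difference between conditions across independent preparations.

A cytosol-like KCl buffer would be the conventional choice, but monovalent ions beyond roughly 25 mM can clump these vesicles and dissipate their acidity, biasing our estimates upward. We will therefore analyse preparations made quickly in cold 210 mM sucrose and 20 mM HEPES, adjusted to pH 7.3 with Tris, with potassium plus sodium totalling 18 mM. These conditions will apply from lysis onward, because ATP may not rebuild a lost gradient. Since laboratories disagree about the effect, we will first check pH and aggregation across salt concentrations at fixed osmolarity.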